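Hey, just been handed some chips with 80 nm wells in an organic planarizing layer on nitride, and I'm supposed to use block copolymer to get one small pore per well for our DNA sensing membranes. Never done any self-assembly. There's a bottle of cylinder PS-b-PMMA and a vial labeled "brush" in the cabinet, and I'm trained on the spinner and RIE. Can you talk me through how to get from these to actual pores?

You'll graft the brush, anneal the polymer so that a PMMA cylinder forms in each well, remove that cylinder, and etch through the remaining polystyrene (PS). Expect pores around 15 to 25 nm. First check the labels: you want a polymer period near 40 to 45 nm, and a hydroxyl-terminated random PS/PMMA brush, which helps cylinders stand upright. Pure PS or PMMA brushes make the floor favor one block, which can leave a plug. Also confirm that the planarizing layer is crosslinked and any photoresist is gone.

Spin the brush from 1 wt% in PGMEA at 2000 rpm, bake at 220 °C for 10 minutes under nitrogen, and rinse well in PGMEA. Then spin filtered block copolymer at 3000 rpm, trying 0.3, 0.6 and 1 wt% on separate chips, and anneal at 220 °C for 10 minutes under nitrogen. Fill is your main variable, so aim for wells that are nearly full without overflowing.

Expose to 254 nm UV, starting around 1 J/cm² with no glass or plastic in the way. Soak in glacial acetic acid for 5 to 10 minutes, rinse in water and dry. Without UV, acid alone can open the pores by rearranging the PMMA, though less completely.

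Check by SEM for one centered hole per well. Multiple holes suggest that the wells are too wide for your polymer, while missing ones usually mean the wrong fill.

Clear the pore bottoms with 5 to 15 seconds of gentle, directional oxygen RIE, then etch the nitride in CHF3-based plasma and strip in oxygen. Measure etch rates on blanket films first, because the thin PS mask is best suited to nitride of about 20 nm or less. Thicker films may need a hard mask.

Practice on solid chips and cleave one, since pores that look open from above can be blind. Even a random brush can leave organic walls favoring PS and the floor favoring PMMA, which traps tens of nanometers of PS under the pore. That may not happen on your nitride, but if you see a plug, lengthen the oxygen step as far as the mask allows. Release the membranes last if you can, and if DNA sensing needs smaller pores, narrow them with ALD oxide.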